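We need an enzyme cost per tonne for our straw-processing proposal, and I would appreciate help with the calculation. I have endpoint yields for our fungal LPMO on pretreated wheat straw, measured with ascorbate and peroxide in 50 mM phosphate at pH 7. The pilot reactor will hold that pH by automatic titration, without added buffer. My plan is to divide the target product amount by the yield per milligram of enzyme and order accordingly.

Your yields come from phosphate, which the reactor will not be given. In susceptible LPMOs it accelerates inactivation and slows copper reduction roughly tenfold, so you could overorder. Don't divide by ten, because slower reduction loses product only when re-reduction is limiting, and the evidence covers very few enzymes. Record progress curves in phosphate, MOPS and reactor liquor at matched pH and temperature. Compare initial rates, confirm inactivation by restarting stalled reactions with fresh enzyme, and lower ascorbate to see whether the gaps widen, suggesting limiting reduction. Base the order on total turnover before inactivation in reactor liquor.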